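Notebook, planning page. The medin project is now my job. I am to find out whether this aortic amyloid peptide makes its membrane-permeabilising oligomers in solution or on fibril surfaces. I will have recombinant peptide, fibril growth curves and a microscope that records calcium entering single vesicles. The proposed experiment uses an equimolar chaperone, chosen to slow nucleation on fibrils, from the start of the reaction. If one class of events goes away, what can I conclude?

Influx counts only tell me about oligomers that are active. For recombinant Aβ42 in this kind of assay, the chaperone Bri2 BRICHOS R221E both inhibits secondary nucleation on fibrils and suppresses the strongest oligomers once they exist. Should my chaperone treat medin that way, I could assign a solution-born oligomer to fibrils. So I need to work in this order.

1. I will take an untreated reaction to its midpoint, make sure each event class is present, and split it.
2. One half gets one equivalent of chaperone, and the other gets buffer. I will keep the incubation short so that little new material forms.
3. I will assay both, plus chaperone alone, and count classes separately by influx per event.

Unchanged activity would favour reduced formation, which I would confirm by seeding. A drop would disqualify this chaperone as evidence of origin, and I would need agreement among three further tests.

4. I would fit each class's time course together with fibril growth at several medin concentrations. The model must allow primary formation from monomer, or it could miss an early signal.
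5. I would compare unseeded reactions with ones containing sonicated fibrils at 2.5% of the monomer concentration. Seeds should favour secondary products.
6. I would repeat the inhibition with an unrelated secondary-nucleation inhibitor and see whether the same class declines.

Reading this page, my benchmate asks, "How does BRICHOS switch them off, though? Don't you need to know that first?"

It probably binds the Aβ42 oligomers directly, but that explanation is an inference. My plan doesn't rest on it, because any loss of activity after formation spoils the argument about origin, however it comes about. I will book the split sample as my first experiment.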